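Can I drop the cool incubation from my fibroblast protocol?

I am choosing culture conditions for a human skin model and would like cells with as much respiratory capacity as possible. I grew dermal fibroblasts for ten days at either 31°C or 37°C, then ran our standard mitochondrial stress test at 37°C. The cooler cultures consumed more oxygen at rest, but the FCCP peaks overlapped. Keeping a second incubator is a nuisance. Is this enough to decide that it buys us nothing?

Your cooler cells lived at 31°C for ten days but were measured six degrees warmer. In mouse white adipocytes, that shift can conceal a higher FCCP maximum that is plain at 31°C, while the basal increase of about 2.5-fold survives. The cells then look as though they have spent their reserve and built nothing. That evidence comes from one laboratory and does not establish the same behavior in fibroblasts, so check before giving up the incubator.

1. Prepare both cultures again, and assay them side by side at 31°C as well as at 37°C. This matters most. Include the warm-grown controls in the cool run, because measuring each group only at its own temperature confounds adaptation with the immediate effect of temperature.
2. To get both groups onto one plate, grow them on its cut halves and rejoin these for the run. Normalize to DNA, since cell numbers drift. Replating onto adhesive-coated wells controls numbers better but may alter the cells.
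3. Allow about 90 minutes without CO2 at the assay temperature. Titrate FCCP in all four conditions, starting from 1 µM.
4. Subtract each well's rotenone/antimycin rate from its initial rate for basal respiration, and from its FCCP peak for maximal respiration. That background may differ between groups. Maximal minus basal gives spare capacity.
5. Compare the cultures within each run temperature, then test the culture-by-assay temperature interaction for each parameter. Be suspicious if basal divided by maximal approaches one in the warmed cells.
6. Check any gain against the mitochondrial-to-nuclear DNA ratio, ADP-stimulated respiration in isolated mitochondria, and respiratory complex subunit levels.

An advantage at 31°C that fades at 37°C would mean your standard test was hiding it. For now, record that basal respiration rose, that maxima were similar at 37°C, where an increase might be masked, and that the effects on capacity and reserve remain open.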